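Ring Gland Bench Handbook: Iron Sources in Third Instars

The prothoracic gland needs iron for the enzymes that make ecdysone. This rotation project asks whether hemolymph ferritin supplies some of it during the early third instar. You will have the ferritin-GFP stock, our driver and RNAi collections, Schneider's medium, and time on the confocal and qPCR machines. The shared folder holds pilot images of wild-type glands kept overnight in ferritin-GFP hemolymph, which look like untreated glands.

1. Treat the pilot as undecided. Tags per carrier divided by iron per carrier is about 1:1,000 for ferritin against 1:1 for transferrin. Weak labeling or interference by GFP could hide delivery, although neither is established.
2. Dissect brain-ring gland complexes from larvae with gland-specific AGBE knockdown. This is the essential choice, since they lack usable iron yet traffic normally. Wild-type glands cannot show recovery.
3. Culture for 24–48 hours with hemolymph from iron-fed or chelator-fed donors, to test dependence on iron. Include medium alone as the baseline and fat body as a positive control.
4. Record UV-excited red fluorescence and Alas mRNA, because both decrease when heme synthesis resumes.
5. Run ferric ammonium citrate and transferrin-1 knockdown hemolymph to exclude competing sources. Those donors' fat bodies should fail to rescue.
6. Add Evi5-deficient recipients, which should stay starved if delivery requires trafficking.
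7. Credit ferritin provisionally when rescue needs iron-fed donors, withstands transferrin loss, and is not reproduced by free iron.
8. Inject second instars with loaded ferritin, since hemolymph contains other carriers. It should outperform empty ferritin, denatured ferritin, free iron, and buffer. Even then, endocytosis and uptake by healthy glands remain unproven.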